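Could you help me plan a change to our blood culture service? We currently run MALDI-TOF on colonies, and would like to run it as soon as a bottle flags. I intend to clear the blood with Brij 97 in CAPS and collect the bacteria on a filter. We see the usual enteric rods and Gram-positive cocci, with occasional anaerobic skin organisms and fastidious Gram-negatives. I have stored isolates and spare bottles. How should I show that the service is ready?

Most people would run consecutive positive bottles and calculate overall agreement with colonies. That figure mainly reflects common organisms, and can look good while a rarer species fails every time.

Your buffer may destroy some bacteria along with the blood cells. Cutibacterium acnes can fail completely, thick wall notwithstanding, and Neisseria meningitidis often fails. Both are reportedly lysed and then lost during filtration. The mechanism is not firmly established and experience differs among laboratories, so test this yourself.

First, list the species you must not miss and assign each a preparation. Plan on anaerobic subculture of untreated broth for C. acnes. Gentler lysis or differential centrifugation without detergent might save time, once validated.

Second, and most importantly, seed each listed species into bottles containing blood, alongside an Escherichia coli control. Verify that its colonies identify, so that you can rule out the library. Never let one Gram-positive species stand in for another.

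Third, use one recipe for those bottles and, afterwards, for species that pass. To 1 mL of broth, add 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. Pipette twenty times, wait two minutes at room temperature, filter and wash three times. Make two spots, dry 0.5 µL of formic acid on each, and add 1 µL of matrix.

Fourth, for any persistent failure, halve a blood-free suspension, expose one half to buffer and the other to saline, and filter. Compare spectra and divide the buffer half's retained cell count by the saline half's. Use microscopy, as plating misses dead cells that could still be identified. Failure confined to buffer calls for different chemistry, never longer treatment.

Fifth, for scattered failures, look for poorly transferred biomass, or for haemoglobin near 15, 7.5 and 3.7 kDa from inadequate washing.

Finally, tabulate agreement per species and continue subculturing, because mixed bottles usually reveal only one organism directly.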